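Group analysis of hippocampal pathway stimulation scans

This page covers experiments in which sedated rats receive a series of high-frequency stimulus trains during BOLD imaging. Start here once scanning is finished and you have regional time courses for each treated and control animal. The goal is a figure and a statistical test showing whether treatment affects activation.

1. Before averaging, label each session blind as having a brief or prolonged first hippocampal response. Expect about half to be prolonged, probably from afterdischarges. Never force a split on uniform data.
2. Keep that label for all regions and trains. Later responses differ too, so removing the first train is insufficient.
3. Average each animal's late, stable responses and compare treatments within class, because unequal class proportions can mimic or mask an effect.
4. Also report class counts and the pooled comparison, since treatment may affect class.
5. Confirm electrophysiologically where possible, as the evidence is limited and indirect.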